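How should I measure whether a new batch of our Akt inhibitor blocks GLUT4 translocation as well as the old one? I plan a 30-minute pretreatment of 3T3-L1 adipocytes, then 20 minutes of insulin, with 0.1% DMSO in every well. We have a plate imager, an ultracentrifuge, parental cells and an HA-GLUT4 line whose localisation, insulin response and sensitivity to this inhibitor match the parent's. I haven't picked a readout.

Best answer. Solvent effects are the usual concern, but your DMSO is the same throughout.

The convenient choice is the tag, which means asking whether a proxy has been tested under the treatment you intend. Trouble arises when it is validated with one kind and used with another. A GLUT4 reporter with normal inhibitor sensitivity can largely miss the effects of gene knockdown, and nobody knows why. For siRNA work, you would compare a panel in both lines, with transferrin receptor as a control, and retest negatives in parental cells.

Your treatment, however, is brief Akt inhibition, the very thing for which this line is known to match its parent. Use surface HA staining. Run dilution series of both batches on one plate, include basal and insulin-only wells, and compare the half-maximal concentrations. You need no parental arm or fractionation.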